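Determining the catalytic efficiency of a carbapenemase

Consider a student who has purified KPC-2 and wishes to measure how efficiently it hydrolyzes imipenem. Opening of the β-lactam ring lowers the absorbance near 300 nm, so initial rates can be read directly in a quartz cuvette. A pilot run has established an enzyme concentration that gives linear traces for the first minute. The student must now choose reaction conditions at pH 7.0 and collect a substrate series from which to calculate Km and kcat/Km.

Most workers would reach for 50 mM phosphate and trust a good hyperbolic fit. Phosphate, however, competes with substrate for KPC-2 (Ki about 7 mM), scaling Km by 1 + [phosphate]/Ki and understating efficiency, potentially severalfold, while leaving the fit intact.

The better medium is 10 mM HEPES containing 150 mM NaCl. The size of the error is less well established for imipenem than for cephalothin, so it should be checked. Repeat the substrate series in 10 to 100 mM buffer, adding NaCl to hold ionic strength constant. Competition appears as an increase in Km without a change in kcat.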